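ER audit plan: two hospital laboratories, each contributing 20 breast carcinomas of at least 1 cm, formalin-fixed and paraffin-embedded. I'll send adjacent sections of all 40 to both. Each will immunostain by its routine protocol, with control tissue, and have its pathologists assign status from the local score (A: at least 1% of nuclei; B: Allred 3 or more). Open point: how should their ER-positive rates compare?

The obvious expectation is that the rates will be the same or very close. Both laboratories will stain the same 40 tumours, so case mix cannot separate them, and adjacent sections will share fixation and nearly the same tumour cell population. For unselected breast carcinomas, I would expect roughly 75 to 80% positive, or about 30 to 32 cases.

What could undo this is that different pathologists will apply different scoring rules. To shift the rates much, either the rules would have to draw the line in different places or many tumours would have to lie close to it.

The rules nearly coincide. Staining in 1 to 10% of nuclei earns an Allred proportion score of 2, and even weak intensity adds 1, so anything meeting A's criterion also meets B's. The exception runs the other way: fewer than 1% of nuclei staining moderately or strongly gives Allred 3 or 4, which is positive at B and negative at A. That pattern is uncommon.

Few tumours should lie near the line, either. ER expression is strongly bimodal, with most carcinomas either unstained or stained in a large majority of nuclei. Readers may disagree over 70% versus 90%, or moderate versus strong, without changing the status. Only a few percent of tumours fall in the range where the reader or routine staining protocol could tip the call, which means roughly one or two in this set.

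I will report both rates with a paired two-by-two table, listing the scores of any discordant cases. The expectation of close agreement holds: the laboratories should give the same status to roughly 38 to 40 tumours, with positive rates that are identical or within about five percentage points.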